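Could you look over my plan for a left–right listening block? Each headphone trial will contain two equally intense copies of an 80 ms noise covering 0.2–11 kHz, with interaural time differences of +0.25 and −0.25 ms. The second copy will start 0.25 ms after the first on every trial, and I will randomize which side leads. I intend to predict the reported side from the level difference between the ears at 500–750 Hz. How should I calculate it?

Adding a noise to its delayed copy reinforces some frequencies and cancels others, in a pattern set by the separation at each ear. At delays of about 0.5–8 ms, the louder ear alternates across frequency, and one band may favor the lag while listeners mostly hear the lead. Your delay always equals your interaural time difference, so the level differences favor the lag across the spectrum and your band gives the right side.

Sum the copies in each channel, filter both channels to 500–750 Hz, and measure their root-mean-square amplitudes. Take 20 times the base-ten logarithm of the right-to-left ratio, and predict right for positive values and left for negative ones.

The copies coincide in the lag-side ear, giving a gain of 2. In the lead-side ear they are 0.5 ms apart, so the gain falls from about 1.41 to 0.77 across your band. Expect a difference of roughly 5 dB toward the lag, which is the side listeners report for this stimulus.

Keep your planned measure and predict the lagging side.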